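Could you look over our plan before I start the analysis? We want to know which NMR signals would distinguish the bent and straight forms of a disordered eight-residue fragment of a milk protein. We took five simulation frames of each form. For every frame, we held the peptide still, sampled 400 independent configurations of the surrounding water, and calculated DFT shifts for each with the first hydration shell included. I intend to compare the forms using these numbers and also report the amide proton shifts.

Keeping explicit waters is usual, and it can fail when a few frozen arrangements scatter shifts enough to hide conformational differences. Continuum solvent alone is then preferable. Your 400 arrangements per frame average that noise away, so go ahead with the waters, which also improve absolute amide proton shifts.

Average within each frame first. For every nucleus, divide the absolute difference between the forms' means by the pooled standard deviation of the frame averages, and flag values above 3.29. Experience with solvent models varies, so confirm that separate halves of your water samples agree.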